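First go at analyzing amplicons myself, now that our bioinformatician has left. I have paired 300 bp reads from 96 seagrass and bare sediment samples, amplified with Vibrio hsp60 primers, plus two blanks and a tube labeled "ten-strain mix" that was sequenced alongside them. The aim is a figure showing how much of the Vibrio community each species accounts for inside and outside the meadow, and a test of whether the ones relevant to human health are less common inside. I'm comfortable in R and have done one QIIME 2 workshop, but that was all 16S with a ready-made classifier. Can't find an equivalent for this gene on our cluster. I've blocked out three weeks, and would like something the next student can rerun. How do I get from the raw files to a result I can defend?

I'd use cutadapt and DADA2 in R, build the reference yourself, and validate on the ten-strain mix. Track down its composition and your primer sequences now.

In week one, remove primers and denoise, starting with maxEE = c(2, 4). Check amplicon length before truncating, since you want about 20 bases of overlap. If merging fails, use forward reads alone. Build the reference from cpnDB and RefSeq hsp60 (groEL) sequences, trimmed to your amplicon, including related genera so they aren't forced into Vibrio. V. vulnificus and V. cholerae carry two copies, so include both and sum their reads within species. DADA2's assignTaxonomy accepts a FASTA with taxonomy headers, and minBoot = 80 is sensible.

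In week two, check the mix against its expected species and proportions. Those two species will probably read high, possibly through copy number and primer affinity, so label your figure as read shares and show the mix beside it. Inspect the blanks, and BLAST every abundant or health-relevant variant. Group any species the marker can't separate.

In week three, plot stacked bars by habitat and site, keeping unassigned Vibrio visible. Define your health-relevant set beforehand, typically V. parahaemolyticus, V. vulnificus, V. cholerae and V. alginolyticus. Model their summed reads out of all Vibrio reads with a beta-binomial in glmmTMB, with habitat fixed and site random if you have several. Report the effect size and interval, and adjust any per-species tests for multiplicity. Check that the habitat difference survives dividing each species by its observed/expected ratio in the mix and rescaling, trying a range for species not included.

This tests their share of Vibrio reads. Claiming fewer cells needs qPCR, and species identity doesn't establish virulence.

Leave the next student numbered scripts in Git, an renv lockfile and the dated reference.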